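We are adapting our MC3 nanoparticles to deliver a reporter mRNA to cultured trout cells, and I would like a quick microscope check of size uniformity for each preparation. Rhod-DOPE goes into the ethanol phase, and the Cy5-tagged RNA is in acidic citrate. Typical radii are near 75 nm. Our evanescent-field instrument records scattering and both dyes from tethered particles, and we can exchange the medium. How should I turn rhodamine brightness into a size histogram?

Most people would take the square root of brightness, reasoning that a phospholipid sits in the shell. For your preparation, expect to need the cube root. Negatively charged Rhod-DOPE probably gets packed inside with the RNA while MC3 is cationic, so it reports volume. A square root would stretch a true twofold radius difference to about 2.8-fold and make good batches look uneven.

Calibrate the exponent before using it routinely.

1. Obtain radii without fluorescence. Record scattering in 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. Discard bad fits and sizes at which scattering no longer increases with radius.
2. Correct both scattering and fluorescence for field decay, which dims larger particles. Divide fluorescence by the particle average of exp(−z/d), with z the height and d the intensity decay length.
3. Treat particles without Cy5 as a separate group.
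4. Fit log intensity versus log radius to get the cargo slope a and rhodamine slope b. This is the decisive step, since b near 3 means volume and b near 2 means area. An RNA-free shell of thickness t can raise a to 3r/(r−t).
5. Compute (r₂/r₁)^(a−b), the change in Cy5/rhodamine between two sizes. It should stay close to 1.
6. Plot log rhodamine against log Cy5, which largely bypasses sizing errors. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label. Don't trust a slight fall in intensity/r³ with size, because noisy radii alone cause that.
7. Repeat with labelled PEG-lipid, which should recover area scaling.
8. Build your histogram from r = r₀(I/I₀)^(1/b), where r₀ and I₀ are a point on the fitted calibration.

Support for volume scaling comes only from MC3 formulations of about your size, and the mechanism is inferred. Recalibrate if you change the lipid, the dye or when you add it.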